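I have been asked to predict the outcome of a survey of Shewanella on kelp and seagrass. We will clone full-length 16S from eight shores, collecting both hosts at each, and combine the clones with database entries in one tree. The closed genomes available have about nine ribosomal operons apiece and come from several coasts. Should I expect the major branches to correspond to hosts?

Geography masquerading as host preference is the obvious fear, but collecting both hosts on every shore takes care of it.

I am less comfortable with letting one repeat speak for a whole genome. If repeats have drifted apart, similar ones from different organisms can cluster, while those from a single organism separate. The branches then partly describe the gene family.

With nine operons to draw from, our clones could do that. I might see surplus lineages containing both hosts, or a false host division if the libraries capture different copies. I know Endozoicomonas behaves this way, with around a third of its sequences outside the prevailing type, but operon number alone doesn't establish it for Shewanella.

So I will withhold a prediction until I have made a tree of all copies from the closed genomes. If they group by genome, pooling can stand. If they don't, I will find the recurring blocks that distinguish them, type our clones and the database entries alike, and run each type separately. Given that methods can contest two-thirds of splits in filtered Endozoicomonas data, I will also require any kelp or seagrass clade to survive a strict consensus of parsimony, likelihood and Bayesian trees.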